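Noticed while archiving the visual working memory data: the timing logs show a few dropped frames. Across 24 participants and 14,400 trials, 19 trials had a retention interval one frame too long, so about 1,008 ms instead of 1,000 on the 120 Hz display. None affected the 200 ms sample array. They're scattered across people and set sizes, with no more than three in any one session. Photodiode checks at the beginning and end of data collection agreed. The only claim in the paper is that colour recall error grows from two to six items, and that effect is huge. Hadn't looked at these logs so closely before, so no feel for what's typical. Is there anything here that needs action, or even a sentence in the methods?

Nothing here needs fixing, and you can keep all the trials. Nineteen out of 14,400 is 0.13%, and an occasional dropped frame is normal even on a well configured experiment computer.

Each affected retention interval was about 8 ms too long, or less than 1%, and colour memory changes negligibly over that time. The sample arrays were untouched, the delays were scattered across people and set sizes, and the photodiode checks agreed, so there is no plausible way for this to have produced your set size effect. I wouldn't rerun the analysis for it.

A methods sentence is optional. If the manuscript is still easy to edit, you could add: "Display timing was verified with a photodiode at the beginning and end of data collection. On 19 of 14,400 trials (0.13%), the retention interval was one frame (8.3 ms) longer than intended, and these trials were retained." If it is already submitted or published, there is no reason to contact the journal.

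For the archive, keep the timing logs and photodiode records with the data and put those same sentences in the README, so that anyone who spots the long intervals knows they were checked.

Since you wanted a feel for what matters, these are the patterns I would follow up in a future study:

- Drops affect more than roughly 1% of trials or pile up in one session, which often points to a background process.
- Drops are more common in one condition, as can happen when larger arrays take too long to draw.
- Drops land on very brief stimuli, where one frame is a large share of the exposure.

Your logs show none of these, so go ahead and finish archiving.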